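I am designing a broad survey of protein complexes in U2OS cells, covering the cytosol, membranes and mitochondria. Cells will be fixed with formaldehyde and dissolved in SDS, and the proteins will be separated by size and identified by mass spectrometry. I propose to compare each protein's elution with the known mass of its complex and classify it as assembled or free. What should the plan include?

Above all, include evidence that each complex you classify survives the preparation. With 6% formaldehyde for 30 minutes, U2OS cells yield intact exocyst, eIF3, integrin alpha3-beta1 and MICOS. Under identical conditions, 28S mitoribosomal proteins and most Complex I proteins elute as monomers, so your rule would call them free regardless of their state in the cell.

Use that fixation at room temperature, lyse in 4% SDS, and separate in 0.2% SDS. Before fractionating, immunoblot a subunit of each priority target in fixed and unfixed lysates, with crosslinks left in place, and look for movement to high mass. Neither a general fixation marker nor a neighbor from the same compartment can substitute for the target. Check for losses too, by comparing samples from either side of the spinning and filtering steps after 30 minutes at 95 °C.

Add a native extraction and size-exclusion run for 28S, and try it first for other soluble complexes that fail to shift. Native Complex I needs a mild detergent. In the fixed survey, report proteins seen only at monomer size as having undetermined assembly.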